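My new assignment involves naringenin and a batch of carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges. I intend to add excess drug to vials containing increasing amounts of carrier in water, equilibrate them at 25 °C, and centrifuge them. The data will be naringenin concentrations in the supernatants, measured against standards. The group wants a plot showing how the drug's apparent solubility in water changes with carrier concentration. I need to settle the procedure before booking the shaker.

This is the very pairing of drug and polymer for which water can be a costly choice. When the aim is a loaded powder, stirring in water and freeze-drying the supernatant yields only about a tenth of the loading reached by an ethanol soak and filtration. If someone wanted a solid for dosing, I would use ethanol.

What they want from me is apparent solubility in water. The amount of naringenin carried in the aqueous phase is itself the answer, however small it proves to be. Running the vials in ethanol would measure behaviour in a different solvent, and assaying a filter cake would tell me about a different quantity. The difference in powder loading has no bearing on this job.

I will include a vial without carrier, run drug-free carrier blanks, and make sure solid naringenin remains in every test vial. Once concentrations stop changing, I will centrifuge all the vials identically and plot supernatant drug concentration against carrier added. I am booking the shaker for the aqueous series.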